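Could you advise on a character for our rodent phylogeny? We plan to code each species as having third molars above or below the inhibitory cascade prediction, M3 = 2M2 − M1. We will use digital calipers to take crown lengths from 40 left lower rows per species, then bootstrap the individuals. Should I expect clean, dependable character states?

Notice that every bootstrap sample will inherit the same decision about what to measure. Anything held constant through your repeats contributes nothing to their scatter, however strongly it influences the result. Brain imagers meet this with a noise-removal program that starts randomly: resampling participants from one run can make a ranking of methods look secure, although a fresh start may overturn it.

Your constant is the use of length for size. You may well get tight intervals, but a species with broad second molars and slender third molars could be coded "above" by you and "below" by someone using area. Your tree would then draw support from a state less secure than it appears.

Such a reversal can occur on the very same teeth, with departures of up to roughly a tenth on either side. It is documented in only one species, so I can't predict which of yours, if any, will show it. Nor is either measure known to be the right one.

Take maximum widths while you have each jaw out, and multiply by length for area. Run D = (M3 − 2M2 + M1)/M1 through your bootstrap once per measure. Assign an unqualified state only where both 95% intervals fall on the same side of zero, and list the length and area directions separately for every species.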